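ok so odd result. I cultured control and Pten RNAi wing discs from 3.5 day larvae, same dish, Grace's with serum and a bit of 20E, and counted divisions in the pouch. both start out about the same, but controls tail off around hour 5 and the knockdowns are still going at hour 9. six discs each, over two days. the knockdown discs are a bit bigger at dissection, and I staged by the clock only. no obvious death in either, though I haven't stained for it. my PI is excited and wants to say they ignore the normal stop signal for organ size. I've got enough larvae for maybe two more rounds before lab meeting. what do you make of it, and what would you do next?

It's a promising result, but my bet is that the knockdowns are coping better with culture. Your medium has no added insulin, so PI3K/Akt signalling probably falls after dissection, and losing Pten would keep it up for longer. Young discs may also be held back by extracellular adenosine, which inhibits proliferation and which larvae normally clear. Controls at 3.5 days would have kept growing for another day or more in the larva, so their stopping at hour 5 isn't the normal size arrest. The other possibility is a stage difference, since the knockdowns are bigger and older discs can last longer in culture, although Pten loss alone could explain their size.

I'd use the first round to test both genotypes with and without insulin, at about 5 µg/ml, aiming for six discs per group. Add a group of controls with adenosine deaminase (ADA) alone, at about 8.3 ng/ml, though its benefit at this age is uncertain. Stage from the L2 to L3 moult if you can, and record starting pouch size. Count blind, and express divisions per area or cell number so bigger discs don't get an advantage. Fix a few extra discs at dissection and hour 5 for pAkt, and stain the imaged ones for cleaved Dcp-1 at the end.

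If control pAkt falls and insulin closes the gap in divisions, you have your likely explanation. If ADA keeps controls dividing, their plateau depends on the medium, so compare both genotypes with ADA next. If insulin restores pAkt but controls still stop with either supplement, use round two to compare the knockdowns with slightly older, size-matched controls. If those last just as long, suspect size or stage. Otherwise, spend that round repeating the result, ideally with a second RNAi line.

Your PI's idea needs testing in the animal, when growth normally ends. Set aside a few siblings now, fix them as late wandering larvae and white prepupae, and compare pouch size, PH3 and EdU. Proliferation persisting after stage-matched controls have slowed would support it, whereas bigger discs alone could just reflect faster growth.

For lab meeting, show each disc's time course, marked by day, and say that Pten knockdown prolongs proliferation in culture in an initial six discs per genotype, with the cause still being tested.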